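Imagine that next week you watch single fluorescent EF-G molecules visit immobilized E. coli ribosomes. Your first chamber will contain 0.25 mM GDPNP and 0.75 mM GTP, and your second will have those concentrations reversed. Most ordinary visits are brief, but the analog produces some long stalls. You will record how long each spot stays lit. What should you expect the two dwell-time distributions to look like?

Most of you will predict more stalls in the second chamber, and you are right. But they can also last several times longer. How soon a bound EF-G escapes depends on the nucleotides in the surrounding solution. The likely explanation is that GDPNP slowly leaves the pocket and GTP enters and is hydrolyzed, although that mechanism is less certain than the effect.

So if you force one slow lifetime on both chambers, you may get a number that describes neither. Fit each to two exponentials by maximum likelihood, with the slow lifetime and its fraction both free. Keep the illumination constant and measure bleaching, which cuts long dwells short and can hide the difference.

Be careful with the first chamber, too. If stalls are rare, they can blend into the tail of normal release, and fitting could exaggerate the trend. With plenty of stalls in both, fix normal release from a GTP-only control and compare shared against separate stall lifetimes. If the difference survives, conclude that the lifetime is not intrinsic, and quote each value with its GDPNP and GTP concentrations.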